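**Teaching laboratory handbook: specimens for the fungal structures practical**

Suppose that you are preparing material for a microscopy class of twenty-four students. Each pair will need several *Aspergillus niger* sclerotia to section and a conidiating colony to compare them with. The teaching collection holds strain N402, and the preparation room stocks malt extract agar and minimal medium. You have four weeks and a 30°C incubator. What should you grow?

1. **Pour malt extract agar with 10 mL Triton X-100 per litre.** At this 1% dose, N402 makes sclerotia on all sides of its colonies. Ordinary six-day malt extract cultures will not provide your specimens. Leave the minimal medium aside, since hands-on experience is that Triton does not work in it.
2. **Pour a second set without detergent.** These plates will show the class normal growth and conidiation.
3. **Harvest conidia from a seven-day culture in 0.9% NaCl with 0.02% Tween 80, and filter them.** Filtering removes hyphal fragments before you count.
4. **Spread 100 µL at 250 conidia/mL on each 9 cm plate.** About 25 conidia gives separate colonies that are easy to pick from.
5. **Start incubation at 30°C, under consistent lighting, two weeks before the class.** Include spare plates, because the yield differs between batches.
6. **Inspect under a stereomicroscope on days 6 and 14.** The second look catches sclerotia that form late.
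7. **Collect the specimens with forceps.** They may contain no asci or ascospores, so label them "Triton-induced sclerotia" and have the students draw the tissue structure.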